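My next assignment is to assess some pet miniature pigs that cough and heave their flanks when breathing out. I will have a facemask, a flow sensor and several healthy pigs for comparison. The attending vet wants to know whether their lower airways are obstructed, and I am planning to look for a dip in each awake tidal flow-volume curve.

Writing "unobstructed" for a curve without a dip would claim too much. Small dogs with severe bronchomalacia and expiratory effort show no dip, because their long, slow finish to expiration moves little volume. That is established in dogs, but I will allow for it in pigs.

I need the proportion of expiratory time left after flow sinks below 25% of peak, and the area under remaining volume against time as a percentage of tidal volume times expiratory time. I will compare both with the healthy pigs, report higher proportions or smaller areas, and leave diagnosing collapse to bronchoscopy.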